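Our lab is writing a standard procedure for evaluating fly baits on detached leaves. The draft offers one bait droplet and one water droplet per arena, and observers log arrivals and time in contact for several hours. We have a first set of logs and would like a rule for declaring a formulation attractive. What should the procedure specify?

Require every formulation to be tested directly against a persistent plain agar droplet, and include separate arenas of agar against water. Flies can approach and remain on non-nutritive gel far more than on water, so your draft could pass a formulation whose ingredients add nothing.

Specify a blank containing only agar and water, dispensed warm at the bait's volume. Select its concentration in a fly-free pilot so that it holds its shape throughout. Place droplets on opposite leaflets in random order, with drinking water elsewhere. Observers should note drying times and keep watching dried spots.

Declare a formulation attractive in this assay when a paired analysis across arenas shows more arrivals than at agar, and report the ratio with its confidence interval. Treat contact time separately, and check the period before drying too. Never combine blanks across pairings, since agar may be busy beside water and nearly ignored beside food.

Label other outcomes "not demonstrated", because they do not establish equivalence. How much water exaggerates attraction is uncertain, and your agar and water arenas will show how differently your own flies treat the two blanks.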